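Alveolar lung cells made from stem cells fill a culture about three times sooner than primary cells. Given the same culture time, and the fibroblasts that primary cells require, they drift from their identity, and their resemblance to the primary cells is understated.

Sensors built from target-binding DNA strands offer a second case. A good strand can fall silent at one temperature while still binding, probably because it already has its bound shape. In each, a uniform procedure catches one candidate outside its useful range.

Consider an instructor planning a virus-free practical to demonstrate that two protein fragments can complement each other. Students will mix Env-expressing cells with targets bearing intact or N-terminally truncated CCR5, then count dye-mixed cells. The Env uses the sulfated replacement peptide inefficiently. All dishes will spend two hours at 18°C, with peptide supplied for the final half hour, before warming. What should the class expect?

A single timetable covers two receptors with different requirements, so part of any gap between them will reflect the timetable. Intact CCR5 resembles the primary cells, for which the procedure was designed, while truncated CCR5 resembles the silent strand. Expect plentiful fusion with the first and little with the second. Students could wrongly conclude that the fragments barely cooperate.

The correction depends on particular facts about this receptor. Its engagement appears to take hours and to require bound peptide, and it proceeds poorly at 18°C. The evidence is narrow, with the temperature preference drawn from an Env that needs no peptide, so a rehearsal is sensible. The instructor should supply 200 μM peptide at mixing and hold the truncated dishes for two hours as warm as arrest allows, about 27°C. Intact dishes stay at 18°C. Both then receive two hours at 37°C, with no peptide removed.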